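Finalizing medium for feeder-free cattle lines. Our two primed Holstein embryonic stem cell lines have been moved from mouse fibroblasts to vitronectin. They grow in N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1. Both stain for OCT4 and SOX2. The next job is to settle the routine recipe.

1. Retest IWR-1, because its necessity on feeders probably reflects WNT that they supply.
2. Grow each line with and without 2.5 µM IWR-1, each with and without 3 µM CHIR99021. This WNT agonist distinguishes low signal from insensitive cells.
3. Include withdrawal on feeders to confirm that marker loss is detectable.
4. Stain after four to five passages, allowing time for loss. On vitronectin, expect it only with CHIR99021 alone.
5. Keep IWR-1 if your cells fail with neither compound, since other labs' findings vary.
6. Verify long-term stability, karyotype and differentiation before permanent omission, because the evidence is short-term.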